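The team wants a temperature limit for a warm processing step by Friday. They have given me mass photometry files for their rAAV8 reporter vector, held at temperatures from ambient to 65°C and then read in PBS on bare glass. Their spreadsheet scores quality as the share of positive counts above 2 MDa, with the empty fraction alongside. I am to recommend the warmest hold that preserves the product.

This score could make me approve a damaging hold. Much of the signal below 2 MDa may come from intact capsids making brief contacts with the glass. Past roughly 60°C, capsids containing VP1/VP2 mostly stick, so the score could improve as the product deteriorates. Neither a blank nor the ambient sample supplies the right background.

I'll recover the signed events and calculate U = unbinding/(binding + unbinding) from mirrored capsid windows at every temperature. If positive and negative low-mass counts fall with U, I'll drop the score. The contact explanation is an inference, so I want sedimentation velocity at 230 and 260 nm on the candidate holds.

My limit should rest on confirmed damage. Paired runs with and without nuclease will expose free or tethered genomes, and absorbance lost in a slow spin will reveal large aggregates. The empty fraction cannot distinguish ejection from selective loss of full capsids, so I'll track both populations against spiked pBR322 on APTES-coated glass. Then I can choose a hold that retains full, nuclease-resistant particles.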